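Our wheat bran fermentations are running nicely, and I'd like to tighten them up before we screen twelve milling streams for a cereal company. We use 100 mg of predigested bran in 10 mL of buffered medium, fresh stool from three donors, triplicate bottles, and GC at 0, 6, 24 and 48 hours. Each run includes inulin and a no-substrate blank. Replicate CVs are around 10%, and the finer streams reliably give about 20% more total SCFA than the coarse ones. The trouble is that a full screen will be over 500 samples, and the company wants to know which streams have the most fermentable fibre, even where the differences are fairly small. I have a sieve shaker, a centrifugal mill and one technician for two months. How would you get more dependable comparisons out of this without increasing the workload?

I'd grind all twelve streams through the same 0.5 mm screen on your centrifugal mill before predigestion. Finer bran exposes more surface, so your 20% advantage could reflect particle size as much as the fibre itself. Sieve a portion of each to check that the distributions are similar, and regrind any oversize, since discarding it changes the composition.

First, compare one coarse and one fine stream, both as received and reground. If the gap closes, size was responsible. That needn't all be better access to fibre, since even inert fine particles may raise SCFA a little. This doesn't hold in every system, so if the company asks why finer is better, check with washed fine and coarse glass beads in extra inulin bottles. If the gap persists, check residual starch after predigestion, because finer streams often carry more endosperm. Should the company sell the streams without further milling, run the leading few as received too.

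Save work by sampling only at 24 and 48 hours, with time zero from the blanks and one bottle per stream for a single donor. That cuts 504 samples to about 275. Keep the triplicates, and put every stream in each donor's run, in random order.

Subtract the blank and analyse with donor as a block. Record predigestion yields so you can report SCFA per gram of original stream as well as per gram of residue, as the rankings may differ. Expect to resolve differences of roughly 10 to 15% at best, and spend the spare time repeating close contenders with two or three new donors.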